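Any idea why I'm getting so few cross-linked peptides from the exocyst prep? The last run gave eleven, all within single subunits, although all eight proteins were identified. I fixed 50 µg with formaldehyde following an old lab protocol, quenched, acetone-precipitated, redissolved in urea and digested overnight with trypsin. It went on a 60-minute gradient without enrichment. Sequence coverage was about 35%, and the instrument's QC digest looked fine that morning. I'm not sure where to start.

Formaldehyde is the likeliest problem, because its links reverse with heat and standard searches largely miss them. I would address these in order:

- Switch to fresh BS3 or DSS in amine-free HEPES, pH 7.5. Try 0.25 to 2 mM for 30 minutes at room temperature, then quench with 50 mM Tris. Avoid chasing links with more formaldehyde, since the 1% used on cells can aggregate or distort purified complexes within minutes.
- Enrich by peptide SEC, since cross-linked peptides are scarce, and run early fractions on 120-minute gradients. Use 100 µg if possible.
- Improve recovery, as 35% coverage is low. Skip precipitation, reduce, alkylate and digest with Lys-C, then trypsin below 2 M urea.

Before booking another run, check the titration on a gel and choose the lowest dose shifting most subunits upwards. If nothing shifts, check by SEC that the complex is intact. Meanwhile, search your existing data for formaldehyde's 12 and 24 Da bridges.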